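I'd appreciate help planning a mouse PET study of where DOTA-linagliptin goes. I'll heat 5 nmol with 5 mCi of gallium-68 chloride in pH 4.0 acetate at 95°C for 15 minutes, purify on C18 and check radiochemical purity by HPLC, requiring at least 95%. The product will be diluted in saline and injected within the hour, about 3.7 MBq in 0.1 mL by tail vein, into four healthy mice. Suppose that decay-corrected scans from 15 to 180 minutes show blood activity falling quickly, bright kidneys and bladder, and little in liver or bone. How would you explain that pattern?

Following the molecule from the vial, its first hazard is losing gallium or being damaged by radiation while it waits. Fifteen minutes at 95°C and pH 4 suits DOTA labelling, C18 purification removes most unbound gallium, and your HPLC checks the product. Once diluted and held for under an hour at this modest activity, it should suffer little radiolysis, and the complex should survive three hours in the mouse. To explain your images, breakdown would have to be extensive. Released gallium would bind transferrin, linger in blood and gradually reach bone, while colloid would lodge in liver and spleen. Your pattern argues against both.

On entering the blood, the tracer competes with its unlabelled precursor, which C18 will not remove. Starting at about 37 MBq per nmol, each mouse receives roughly 0.1 to 0.3 nmol, allowing for decay and losses. That could occupy some DPP-4, but it is a small dose, of roughly 5 to 15 nmol per kg, and is unlikely to dictate the overall route of elimination.

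Within minutes the molecule reaches the kidneys. Linagliptin itself leaves mainly in faeces, but the polar gallium-DOTA group makes filtration into urine much more favourable. In the proximal tubule it passes a brush border rich in DPP-4, where some may bind if the conjugate retains its affinity. Some may also be reabsorbed nonspecifically, while the rest drains to the bladder.

I would read your pattern as a stable, hydrophilic tracer clearing rapidly from blood and leaving mainly through the kidneys, with little hepatic uptake or gallium release. It describes the conjugate and should not be extended to unmodified linagliptin. Persistent activity in the renal cortex could include DPP-4 binding, which you could test by blocking with excess linagliptin, but ordinary urinary excretion is enough to explain bright kidneys and bladder.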